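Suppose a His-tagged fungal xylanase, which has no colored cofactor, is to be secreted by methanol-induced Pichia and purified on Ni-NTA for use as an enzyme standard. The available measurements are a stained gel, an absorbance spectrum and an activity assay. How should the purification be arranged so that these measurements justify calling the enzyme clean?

A stained gel compares protein with protein, so its purity estimate leaves pigment out. Pichia-secreted nanobodies can therefore look clean while remaining yellow, and it takes absorbance at 350–500 nm to measure the contaminant.

Whatever reaches the eluate has survived the washes, so removal requires a different wash. Experience with nanobodies rules out imidazole, high salt and Triton X-100, whereas lauryldimethylamine N-oxide (LDAO) works. That result is established for divalent nanobody fusions, so a xylanase needs a control differing only in this step.

Accordingly, divide the loaded resin in two. Working in 20 mM Tris, 150 mM NaCl, pH 8.0, give both halves 20 column volumes with 20 mM imidazole. Give one half 20 volumes with 1% LDAO and the other plain buffer. Rinse each with 30 volumes of buffer and elute with 300 mM imidazole.

Because pigment may contribute at 280 nm, recovery must come from the gel. Because color and activity scale with concentration, compare them at matched concentrations, blanking spectra against elution buffer.

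The decision follows. Omit LDAO if even the concentrated control lacks pigment absorbance, and troubleshoot if both halves are inactive. Otherwise, adopt it if color disappears with recovery and activity intact, and try another separation if it fails any of those tests.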